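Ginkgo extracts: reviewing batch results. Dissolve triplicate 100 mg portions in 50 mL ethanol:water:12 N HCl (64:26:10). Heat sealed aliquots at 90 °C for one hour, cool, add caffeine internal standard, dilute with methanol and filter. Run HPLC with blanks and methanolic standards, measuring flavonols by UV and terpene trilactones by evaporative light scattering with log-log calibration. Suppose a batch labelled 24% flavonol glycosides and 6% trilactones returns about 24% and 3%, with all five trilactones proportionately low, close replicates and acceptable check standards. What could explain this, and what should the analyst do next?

The step to examine first is the hot acid, since it is there to convert flavonol glycosides into aglycones, and your methanolic standards never experience it. Measuring trilactones in the same solution relies on their surviving. Many plant terpenes wouldn't, but ginkgo's compact cage lactones are unusually resistant to acid, which favours the closed rings. Their main weakness is neutral to alkaline conditions, where ginkgolides open and bilobalide can degrade irreversibly. To explain your result, the treatment would have to destroy half of each of five compounds with different reactivities. Degradation should change their proportions, so it is an unlikely explanation.

A shared measurement error could lower all five together. However, a twofold weighing or dilution mistake should also affect the flavonols, and your log-log calibration handles the nonlinear light-scattering response, with the check standards supporting it. Those standards don't test extraction or matrix effects, but a refined extract at 2 mg/mL contains only about 0.12 mg/mL of trilactones at label strength, which should dissolve readily in this solvent. There is no leaf tissue to trap them, and a uniform 50% matrix effect across separate peaks is improbable.

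The likeliest explanation is that the batch really contains about 3% trilactones, half its claim. Poor starting material, manufacturing losses, or dilution followed by topping up with cheap flavonols could each produce that while leaving the flavonol total at 24%. Hold the batch as out of specification, check the calculations, and confirm on a fresh portion alongside a reference extract or a spike added before heating, which I would expect to recover well. Then inspect the quercetin, kaempferol and isorhamnetin ratios, run an unhydrolysed sample for excess rutin or free aglycones, and take the findings to the supplier.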